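An anatomist tracing mouse cortical neurons to lower brain regions might naturally assume that unlabelled cells project elsewhere. Yet small injections miss the earliest-born group, which is then misclassified. The solution is to identify the other class positively and leave doubtful cells unassigned. Naming anything by exclusion requires complete labelling.

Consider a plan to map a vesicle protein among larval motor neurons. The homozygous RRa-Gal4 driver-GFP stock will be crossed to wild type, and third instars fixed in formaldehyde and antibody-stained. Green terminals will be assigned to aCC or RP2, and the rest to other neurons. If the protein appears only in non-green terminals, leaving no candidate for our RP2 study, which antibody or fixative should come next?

Here too, lack of label is being used as an identity, so any member that the label misses joins the wrong class. GFP corresponds to the tracer, and RP2 may correspond to the overlooked early neurons. Its protein would be credited to another cell, whatever the fixative.

At this stage, one copy of the driver-GFP chromosome can mark only aCC, on muscle 1. Two copies bring in RP2, on muscles 2, 9 and 10, probably because expression then becomes strong enough to see. Experience differs among laboratories, so test this first. Stain the homozygous stock beside the outcross for GFP, the protein and the general neuronal marker HRP. Look for RP2 behind aCC in the nerve cord, and score labelled terminals muscle by muscle. Map RP2 in homozygotes, treating the outcross as aCC-only unless it shows otherwise.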